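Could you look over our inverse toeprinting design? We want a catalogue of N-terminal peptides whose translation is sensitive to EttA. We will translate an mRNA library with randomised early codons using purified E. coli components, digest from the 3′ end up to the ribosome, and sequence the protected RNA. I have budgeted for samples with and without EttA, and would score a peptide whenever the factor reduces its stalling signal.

Budget for a third sample containing 5 µM EttA-EQ2, the ATPase-deficient mutant. Your score requires a stall without the factor, yet in conventional toeprints with purified E. coli components, aceB and mgtL give no motif band in buffer. EQ2 exposes both sites. Your readout also needs a ribosome to stay put, so it could share that blind spot.

1. Pilot aceB and mgtL with buffer, 5 µM active EttA and EQ2, using EttA-free ribosomes. This will tell you whether trapping carries over to the inverse format.
2. Include partners with both acidic residues replaced by Asn or Gln in every sample. Credit a peak to the motif only when its partner lacks it.
3. Locate initiation with a retapamulin sample. EQ2 holds ribosomes there regardless of the motif, so enrichment alone cannot define a hit.
4. Retest library candidates beside their own neutralised partners, and check that EttA raises their reporter output.

Start with the four-template pilot, and commit the library to all three conditions once it recovers the known sites.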